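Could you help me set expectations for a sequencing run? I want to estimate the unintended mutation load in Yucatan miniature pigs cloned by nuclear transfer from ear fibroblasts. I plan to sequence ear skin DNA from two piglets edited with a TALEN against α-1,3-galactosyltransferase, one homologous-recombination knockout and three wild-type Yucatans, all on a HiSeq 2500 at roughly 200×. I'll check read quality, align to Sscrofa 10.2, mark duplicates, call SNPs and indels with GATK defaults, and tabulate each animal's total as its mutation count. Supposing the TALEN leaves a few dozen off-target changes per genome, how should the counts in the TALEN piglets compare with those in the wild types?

Let's start with what GATK counts, which is every difference from the reference. Sscrofa 10.2 comes from a Duroc, so each Yucatan will carry several million inherited variants relative to it, plus false calls from assembly errors. Sequencing at 200× measures those differences well, but it doesn't tell us which are new.

Now we add our few dozen TALEN changes. Against roughly five to ten million calls, that is about one part in 100,000 or less. To see it, we'd need background totals to agree within a few dozen, whereas different pigs could easily differ by tens or hundreds of thousands. Even clones of one donor would differ by far more than the signal, through calling noise and mutations already present in each donor fibroblast.

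So we should expect millions of variants in all six animals, with no discernible TALEN excess. Any ranking will mostly reflect ancestry and technical variation, and similar totals won't show that the TALEN is clean. To estimate new mutations, we should sequence the unedited donor fibroblasts, genotype jointly and keep well-supported variants absent from the donor. Unedited clones from that line would give us the culture and cloning background. We can then look for indels at plausible paired TALEN binding sites and confirm them by amplicon sequencing.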